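Two bands, at the two known sizes of the protein RUFY1: a hurried reader adds them and reports the total. Yet with one antibody, the lower band in HeLa extracts survives depletion of RUFY1, because another protein runs there. A signal in the predicted place need not come wholly from the predicted source.

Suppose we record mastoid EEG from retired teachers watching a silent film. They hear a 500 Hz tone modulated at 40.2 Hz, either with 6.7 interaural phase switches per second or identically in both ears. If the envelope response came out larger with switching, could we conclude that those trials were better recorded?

We too are naming a signal by its position, and would count any other occupant with it. Our second protein is the switching response's sixth harmonic, at exactly 40.2 Hz. We might therefore blame the electrodes for a difference built into the stimulus.

So we couldn't. Periodic switching tends to raise this peak, although a lone phase change suppresses it, and the harmonic is a plausible but unproven reason. See whether switching produces peaks at 33.5 and 46.9 Hz comparable to the increase. Unlike band intensities, these signals add according to phase, so don't subtract them. If they are comparable, judge quality by nonharmonic noise bins and artifact rejection rates. Next time, modulate at 80.4 Hz, where the fading harmonics should leave a safer check.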